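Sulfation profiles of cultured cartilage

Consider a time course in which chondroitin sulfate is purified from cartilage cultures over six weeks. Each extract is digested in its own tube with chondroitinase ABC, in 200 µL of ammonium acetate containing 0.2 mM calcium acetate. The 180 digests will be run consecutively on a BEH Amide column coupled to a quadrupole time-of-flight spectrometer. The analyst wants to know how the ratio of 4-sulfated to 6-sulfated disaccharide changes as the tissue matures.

These two disaccharides have the same exact mass, so the ratio depends on the column keeping them apart. Heating alone would end the reaction, but BEH Amide separation reportedly decays quickly when calcium-containing digests are injected without EDTA. Overlapping peaks could then pass for maturation.

Once digestion is complete, bring each tube to 2.5 mM EDTA. The required volume is digest volume × 2.5 / (stock concentration in mM − 2.5), here 10.5 µL of 50 mM stock. Earlier addition would withhold calcium from the reaction. Heat the closed tubes at 95 °C for 10 minutes, centrifuge, and pass the supernatant through 30 kDa regenerated cellulose. Polyethersulfone and polypropylene filters can shed PEG-like polymers, and ultrafiltration lets free calcium through. Finish with an equal volume of acetonitrile, preparing standards and blanks likewise.

The protective effect is an unquantified observation from one laboratory, and calcium is only its presumed explanation. Follow isomer resolution in a repeatedly injected pool, and assess ion suppression with and without EDTA on a spare column.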